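Why can a signal in the right place give the wrong answer? Researchers selecting self-cleaving DNA collect the shorter product from a gel. With salt present, some intact guanine-rich strands fold tightly enough to run at that same position. Compactness disguises their length, and they are collected as catalysts.

In magnetic resonance spectra of mouse lumbar spinal cord, glycine resonates almost where myo-inositol does. The peak is probably mostly glycine, yet habits formed in brain research assign it to myo-inositol. In each case one axis cannot separate two candidates, and expectation chooses between them.

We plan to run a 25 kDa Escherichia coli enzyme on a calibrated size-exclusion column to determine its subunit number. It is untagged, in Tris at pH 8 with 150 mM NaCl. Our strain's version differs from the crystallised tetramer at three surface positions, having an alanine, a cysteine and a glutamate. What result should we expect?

The correspondences are these:

- **Single axis:** gel distance, resonance frequency, and now elution volume.
- **Expected occupant:** cut DNA, myo-inositol, and a 100 kDa tetramer.
- **Possible substitute:** folded DNA, glycine, and another oligomer.

A peak near 100 kDa would be unsurprising but inconclusive. A 150 kDa hexamer can read a third low and be accepted as the tetramer. One strain-specific cysteine can cause such a change in assembly, although the sequence cannot tell us whether this one does.

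Chelating metals, desalting and heating just before loading remove the DNA's disguise, but denaturation would destroy the assembly we want to count, so we need masses of intact particles. First run SDS-PAGE with and without reductant, remembering that disulfide-linked dimers may build larger assemblies. If they appear, compare native masses with and without DTT, or replace the cysteine. Use mass photometry near 100 nM, which will miss free monomers, and native mass spectrometry in volatile buffer across 0.2–40 µM. Assign the subunit number from those masses, stating the variant, concentration and redox state.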